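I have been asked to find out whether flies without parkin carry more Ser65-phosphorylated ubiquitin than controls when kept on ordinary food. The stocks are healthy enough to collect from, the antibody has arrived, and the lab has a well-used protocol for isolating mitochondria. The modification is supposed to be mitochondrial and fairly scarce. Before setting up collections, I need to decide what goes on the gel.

My instinct is to concentrate mitochondria, but that assumes the marked ones pellet normally. In this mutant they are swollen and disrupted, and crude fractions miss most of the increase. Perhaps they sink with debris, or shatter and stay suspended. That is unsettled, but either way I should dissolve the membranes before throwing anything out.

I will use whole males aged 2–3 days, since signal climbs with age. Ten go into 180 µL of cold RIPA with protease and phosphatase inhibitors, followed by three 10-second bursts with ceramic beads, cooling in between, and 10 minutes on ice. After 5 minutes at 21,000 × g, I will take 90 µL, respin it for 10 minutes and keep 50 µL. Each lane gets 30 µg in LDS buffer, normalised to a total-protein stain.

I also need Pink1-null flies to identify nonspecific bands. If the young controls look blank, I will write "below detection", since they contain traces that a lysate blot cannot show.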